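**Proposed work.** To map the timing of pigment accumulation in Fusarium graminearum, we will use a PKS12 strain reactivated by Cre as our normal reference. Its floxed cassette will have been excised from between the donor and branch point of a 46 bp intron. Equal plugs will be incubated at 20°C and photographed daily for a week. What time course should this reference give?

**Reviewer's comment.** A reverted allele is being treated as the original, yet it retains an insertion within a very short functional unit. Units of that size may depend on spacing and folding as well as on their recognised motifs, so preserving the motifs is no guarantee.

Excision leaves loxP close to the splice signals. Expect that this reference may colour later than wild type and still be clearly paler on day seven. Impaired splicing is a plausible cause but has not been demonstrated. Taking that curve as normal would put the onset too late and the intensity too low.

If a reactivated strain is required, I recommend placing the cassette roughly 7 bp upstream of the start codon, with native bases retained and minimal cloning sequence. The gene is silenced just as well, and recovery after excision can be nearly complete. The evidence is limited and laboratories disagree, so photograph several verified excisants alongside true wild type before adopting one. Look for a slight lag in the upstream strains too.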